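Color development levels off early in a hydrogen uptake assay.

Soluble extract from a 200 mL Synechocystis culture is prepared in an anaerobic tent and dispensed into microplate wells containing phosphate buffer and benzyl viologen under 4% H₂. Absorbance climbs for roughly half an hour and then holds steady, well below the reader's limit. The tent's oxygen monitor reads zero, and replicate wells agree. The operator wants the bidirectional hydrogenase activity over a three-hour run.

Nothing was done to the extract between clarification and assay. A zero oxygen reading does not ensure that hydrogenase stays active in such material, and fitting only the rising portion may give about half the attainable maximum.

The main fix is to desalt and then supply reduced glutathione. Use both, since activity tends to fade after desalting alone. Stay inside the tent throughout.

1. Flush a 5 mL desalting column with 25 mL of anoxic buffer (50 mM phosphate, 10% glycerol, pH 6.8). Run in 0.5 mL of extract and collect about 2.5 mL of protein eluate.
2. Assay this eluate for protein. Make it 0.5 mg/mL, with 2.5 mM freshly dissolved reduced glutathione. Discard old stocks, which can inhibit once oxidized.
3. Start the reaction with 20 µL of extract and 200 µL of H₂-equilibrated buffer at 30°C, with benzyl viologen at 1 mM overall. This dilutes the thiol, so also try wells with 2.5 mM glutathione in the buffer.
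4. Collect about 200 minutes of readings at 545 nm, using less protein if they leave the linear range. Make standards in matching wells by reducing viologen with titanium(III) citrate.
5. Take blank-corrected slopes for 0–30 minutes, the fastest half hour, and 120–150 minutes. Multiply each slope per minute by 0.22 mL and divide by (2 × absorbance per mM × mg protein per well) to obtain µmol H₂/min/mg.

This fix has not been widely validated. Confirm it by splitting one extract into untreated, desalted, and desalted-plus-thiol samples. Wells with only thiol or hydrogenase-free extract should leave the dye unreduced.

If a plateau persists, see whether hydrogenase-free extract bleaches prereduced viologen, because reoxidation can mask working enzyme. If the sample met air, even for seconds, expect most activity to be lost. Glutathione at 10 mM improves partial recovery, but it lengthens the lag and slightly slows unexposed samples.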